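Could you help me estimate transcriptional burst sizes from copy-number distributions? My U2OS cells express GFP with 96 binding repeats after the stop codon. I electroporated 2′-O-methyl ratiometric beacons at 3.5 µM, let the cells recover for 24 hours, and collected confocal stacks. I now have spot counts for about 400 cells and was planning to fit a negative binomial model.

Each count arises from the RNA present after a day with the probe, multiplied by the fraction you detect. Both can shift. From roughly 1.6 µM, these beacons can elevate target mRNA and protein, perhaps by slowing decay, and your model would attribute that to transcription. Meanwhile, next-day imaging can miss about half the transcripts. You cannot assume the errors cancel.

Susceptibility varies and few lines have been characterized, so test yours before fitting.

1. Load a series spanning 0.05-5 µM and fix at 5 hours for coding-region single-molecule FISH. Match independently detected spots in three dimensions, and calculate matched/FISH and matched/beacon fractions. Locate the plateau, with two-color FISH as your benchmark.

2. In parallel, run quantitative RT-PCR and GFP flow cytometry at your new imaging time and at 24 hours, against cells pulsed without beacon. FISH agreement cannot replace this, since both labels see the same altered pool.

3. Reimage 30 minutes to 5 hours after loading, at the lowest plateau dose that preserves expression, probably 0.4-0.8 µM.

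Fit those new counts, allowing for incomplete detection.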